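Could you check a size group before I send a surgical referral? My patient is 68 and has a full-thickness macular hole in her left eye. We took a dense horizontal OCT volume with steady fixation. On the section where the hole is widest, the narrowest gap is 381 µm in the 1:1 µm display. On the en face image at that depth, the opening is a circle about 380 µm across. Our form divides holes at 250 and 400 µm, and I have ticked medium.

Medium is right, and 381 µm is the number to send.

A horizontal reading just under 400 µm often deserves a second look. The minimum linear diameter is the narrowest gap in the hole's widest meridian, and many holes are ovals whose long axis is tilted or vertical. Horizontal sections then cut across a shorter direction and read low. Widely spaced lines can also miss the center.

Your en face image, however, shows a circle at the level of the waist, so every meridian gives essentially the same gap. Its diameter also matches your caliper reading, which shows that the section passed through the middle. Adding an allowance for scan direction would push this hole into the large group without reason, and you do not need to bring her back for radial scans.

Make the usual check that the caliper runs parallel to the pigment epithelium and avoids any operculum. Then write, "The minimum linear diameter is 381 µm on a dense horizontal volume, and the hole is round and medium-sized."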